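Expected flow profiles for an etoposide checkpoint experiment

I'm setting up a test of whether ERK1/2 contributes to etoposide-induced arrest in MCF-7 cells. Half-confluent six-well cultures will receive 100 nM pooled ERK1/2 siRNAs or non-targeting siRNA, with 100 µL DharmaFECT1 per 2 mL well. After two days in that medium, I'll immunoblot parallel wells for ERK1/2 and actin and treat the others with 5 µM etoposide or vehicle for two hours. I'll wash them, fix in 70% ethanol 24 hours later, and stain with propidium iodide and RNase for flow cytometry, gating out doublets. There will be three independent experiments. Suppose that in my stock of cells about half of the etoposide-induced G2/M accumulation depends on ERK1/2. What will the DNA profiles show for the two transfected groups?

The figure that stands out is 100 µL of DharmaFECT1 in 2 mL. A six-well transfection normally takes roughly 2–10 µL, so this is at least ten times the usual dose. Could the transfection itself distort the baseline? At ordinary doses, the non-targeting control would account for modest lipid and siRNA stress. Here, two days in 5% cationic lipid reagent is likely to damage membranes, detach or kill many cells and stall the survivors. Both groups share that injury, but matching it cannot restore the proliferation your assay needs, because cells must cycle to accumulate in G2.

I would therefore expect poor profiles in both groups, even with vehicle: few intact cells, abundant debris and sub-G1 material, broad peaks and little S phase. Etoposide will probably add little G2/M accumulation, leaving the ERK-dependent half obscured. The exact extent of death is hard to predict, and blots from such wells would also be unreliable.

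Check whether 100 µL really means the diluted working mixture. If it means neat reagent, titrate about 2–6 µL per well with 25–50 nM siRNA, and include untransfected and reagent-only wells. Choose conditions that give knockdown while preserving viability and S phase.

With healthy cultures, your supposition predicts a clear 4N rise in controls and about half that rise after thorough knockdown. For illustration, a rise from 15% to 55% would become one from 15% to about 35%.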